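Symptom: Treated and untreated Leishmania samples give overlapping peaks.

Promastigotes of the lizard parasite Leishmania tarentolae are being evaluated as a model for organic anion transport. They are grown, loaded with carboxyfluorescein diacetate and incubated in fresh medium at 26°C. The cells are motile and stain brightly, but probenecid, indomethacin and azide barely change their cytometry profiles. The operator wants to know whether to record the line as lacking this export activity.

The efflux step never left the culture temperature. Good conditions for growth are not necessarily good conditions for detecting transport. In T. cruzi epimastigotes, these treatments can shift several times more cells at 37°C than at 27°C, probably because warm controls shed dye faster. Overlap in the cool is therefore inconclusive.

**Remedy:** Split the culture between 37°C and its usual temperature. Load one million cells per tube with 5 µM dye for 30 minutes and put a portion on ice. Pellet the rest and allow 30 minutes of efflux in prewarmed, dye-free medium. Keep transport inhibitors present in both stages, titrating around 7.5 mM probenecid or 600 µM indomethacin. For azide, pretreat at 40 mM for an hour, keeping those cells and their controls in glucose-free PBS. Place each gate at the matched control's 95th percentile and subtract that control's positives.

**Caution:** These settings come from T. cruzi and are only starting points here. Heat may injure L. tarentolae, so test viability in every warm tube, and read the iced portions to exclude unequal loading.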